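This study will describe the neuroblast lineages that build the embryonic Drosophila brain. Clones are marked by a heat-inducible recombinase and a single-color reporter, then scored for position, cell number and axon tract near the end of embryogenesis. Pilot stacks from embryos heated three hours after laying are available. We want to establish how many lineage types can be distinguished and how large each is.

The primary analysis will test whether lineage recovery depends on induction time. In the ventral nerve cord, Flybow appears to recombine after neuroblast delamination, so early induction underrepresents late-emerging lineages. That timing is an inference and may not hold for our tissue or recombinase.

We will assign one-hour egg collections to separate cohorts, each heated once. Stages 5–8 and stage 11 will serve as starting windows, adjusted to brain neuroblast delamination times. Both cohorts will be imaged at the same stage.

For each lineage and cohort, recovery will equal the number of clones divided by the number of hemispheres scored. Late-delaminating lineages recovered mainly after late induction would support the bias. In that event, each lineage will be described from the cohort matching its delamination. Rare lineages will prompt a retimed shock before additional screening, and unrecovered lineages will not be declared absent.

Clone sizes will be reported as minimums and never pooled across cohorts, because cells born before recombination go unmarked. We will check for missing first-born cells against DiI-labeled lineages, even in the early cohort.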